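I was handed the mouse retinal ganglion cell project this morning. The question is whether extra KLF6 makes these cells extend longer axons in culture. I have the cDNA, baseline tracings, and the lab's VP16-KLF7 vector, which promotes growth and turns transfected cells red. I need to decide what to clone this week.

Copying that vector's 2A-mCherry layout would be quickest, but KLF6 can lose most of its growth effect that way, however well VP16-KLF7 performs. I could get red cells and a false negative.

I'll keep KLF6 untagged, with its stop codon, and mix four parts of that plasmid with one part separate EGFP plasmid. Controls get EBFP in place of KLF6. Staining will tell me whether green cells have extra KLF6.

The evidence is narrow and concerns rat cortex, so I'd compare any linked version against untagged KLF6 in my own cells before trusting it.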